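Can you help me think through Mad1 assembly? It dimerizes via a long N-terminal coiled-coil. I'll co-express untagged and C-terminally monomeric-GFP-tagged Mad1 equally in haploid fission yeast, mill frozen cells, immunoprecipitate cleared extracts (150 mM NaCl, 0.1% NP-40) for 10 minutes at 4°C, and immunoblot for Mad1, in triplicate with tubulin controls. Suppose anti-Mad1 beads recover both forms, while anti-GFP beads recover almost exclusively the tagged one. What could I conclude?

With equal expression and random pairing, tagged homodimers, mixed dimers and untagged homodimers should form in a 1:2:1 ratio. Anti-GFP beads would then recover about one untagged chain for every two tagged chains, which is easily visible. The anti-Mad1 precipitation shows that both forms are soluble and detectable, so mixed dimers really are scarce.

Could GFP itself prevent mixed pairing? It is monomeric and sits at the C-terminus, away from the N-terminal region that drives dimerization. Any crowding should also be worse with two GFPs than with one, so it would not favour tagged homodimers over mixed dimers. The tag is therefore an unlikely explanation. Subunit exchange in the extract would create mixed dimers, so it cannot explain their absence either.

Given that Mad1 is dimeric, you could conclude that its subunits pair preferentially with products of the same gene copy and exchange very little afterwards. This strongly supports co-translational assembly between chains made from the same mRNA.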